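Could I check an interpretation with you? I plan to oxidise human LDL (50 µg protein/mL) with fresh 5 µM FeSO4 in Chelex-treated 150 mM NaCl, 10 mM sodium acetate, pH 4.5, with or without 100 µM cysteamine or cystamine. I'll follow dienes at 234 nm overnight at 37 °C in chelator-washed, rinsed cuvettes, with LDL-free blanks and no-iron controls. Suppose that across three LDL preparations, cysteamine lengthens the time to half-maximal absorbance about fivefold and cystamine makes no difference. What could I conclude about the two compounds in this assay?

My first thought is whether acetate, at 2,000 times the iron concentration, changes the chemistry. At pH 4.5, roughly 4 mM is ionised, and it will complex some iron, particularly Fe(III). But it binds Fe(II) weakly and is identical in every cuvette. It may influence the baseline rate, but it is very unlikely to create a fivefold delay with just one additive.

I also wonder about absorbance unrelated to dienes. The LDL-free blanks cover the compounds and iron, although not scattering from LDL, which can aggregate as it oxidises at low pH. That could shift the half-maximal time, so I would check that the delay also appears in the early rise. Since that aggregation largely follows oxidation, I would expect it to affect the exact factor without reversing the interpretation.

I would conclude that 100 µM cysteamine substantially delays iron-driven LDL oxidation under these conditions, while 100 µM cystamine has no detectable effect. Cystamine supplies twice as many sulfur atoms and amino groups, so the contrast points to the free thiol as necessary for protection. It does not tell me whether that thiol works by scavenging radicals, altering iron binding or redox cycling, or some combination.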